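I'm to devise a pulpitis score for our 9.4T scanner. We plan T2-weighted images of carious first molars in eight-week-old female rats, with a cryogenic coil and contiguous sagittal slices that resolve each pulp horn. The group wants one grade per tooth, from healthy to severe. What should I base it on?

Brightness is tempting, but a scale needs a zero, and I'd be assuming that healthy tissue supplies one. When a sign belongs to normal anatomy too, scoring it turns controls into cases. At 7T, sound horns in young male rats are almost always bright, perhaps from cusp wear. I suspect ours will be too, leaving me hardly any healthy grades.

So I won't count a bright horn as early pulpitis. At 7T, worsening inflammation enlarges the bright area without measurably lifting the peak, and the severest appears dark, around an exposure. My provisional grades will be horn only (indistinguishable from normal), wider coronal spread, and focal dark zone, each read across adjacent slices. Our resolution might reveal more, so I'll map age-matched sound teeth first, stage lesions by micro-CT, and check the grades against CD43 and CD68 staining. Any claim of early pulpitis will rest on the sections.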